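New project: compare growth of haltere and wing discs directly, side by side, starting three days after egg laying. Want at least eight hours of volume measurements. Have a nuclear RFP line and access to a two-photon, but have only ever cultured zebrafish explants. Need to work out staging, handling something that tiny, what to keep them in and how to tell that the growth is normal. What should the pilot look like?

I'd culture wing and haltere discs from the same larva in one dish, and compare their growth with discs left in siblings. Aim for five or six pairs over three sessions.

Collect eggs for two to four hours and rear uncrowded at 25°C. At 72 hours, larvae are around the moult to third instar, so pick freshly moulted ones by their branched anterior spiracles.

Use Grace's medium at about pH 6.7 with 5% FBS, pen/strep and 20 nM 20-hydroxyecdysone, at 25°C without CO2. This was developed for older wing discs, so for yours add fresh adenosine deaminase at about 8.3 ng/ml. It clears extracellular adenosine, which can inhibit proliferation. The benefit and best dose are uncertain, especially for halteres, so compare dishes with and without it. If discs still stall, check oxygen supply and compression, and try 5 µg/ml insulin.

Rinse larvae in 70% ethanol and sterile water, then invert the front half in medium. The haltere is the smaller disc behind the wing, beside the third leg disc. Practise on wandering larvae first. Free discs with tungsten needles and transfer them submerged in a serum-coated tip, since they stick to plastic and rupture at the surface. Mount in a glass-bottomed dish under a porous filter on double-sided tape spacers, without squashing them, and add 2 ml of medium. Your zebrafish low-melt agarose is an alternative for a dipping objective, but may restrict growth.

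Start at 1040 to 1100 nm, with 1 µm steps every 30 minutes for ten hours, at the lowest usable power. If your laser can't reach that, a 561 nm confocal will manage discs this thin. Nuclear RFP gives cell number but only approximate tissue volume, so add fluorescein dextran to the medium to outline the discs.

Measure freshly dissected sibling discs at zero, four and eight hours, and keep some cultured discs unimaged until the end. Expect very roughly 1.5 to 2-fold growth in vivo. Success means volume and nuclear counts rising together at near the sibling rate, with comparable phospho-histone H3 and little Dcp-1 staining. Plot hourly growth rates, since an average can hide a plateau. If both cultured groups lag, adjust medium or handling. If only imaged discs lag, reduce the light.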